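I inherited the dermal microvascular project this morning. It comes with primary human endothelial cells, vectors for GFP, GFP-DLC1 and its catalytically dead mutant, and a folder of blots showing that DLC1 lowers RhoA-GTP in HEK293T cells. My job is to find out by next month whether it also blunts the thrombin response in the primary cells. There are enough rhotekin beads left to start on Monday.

Those blots don't validate beads for endothelium, where DLC1 can block basal Rho activation and leave the total undiminished. I need to watch the underside of each cell.

I'll pair each vector with dT-2xrGBD, which travels to endogenous Rho-GTP, and use total internal reflection fluorescence imaging. After subtracting background, I'll divide footprint brightness 2 minutes into thrombin by its resting average. If DLC1 inhibits, its trace should stay nearly level while both controls climb, perhaps by half. That estimate is shaky, so I'll pilot first, then run three independent experiments.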